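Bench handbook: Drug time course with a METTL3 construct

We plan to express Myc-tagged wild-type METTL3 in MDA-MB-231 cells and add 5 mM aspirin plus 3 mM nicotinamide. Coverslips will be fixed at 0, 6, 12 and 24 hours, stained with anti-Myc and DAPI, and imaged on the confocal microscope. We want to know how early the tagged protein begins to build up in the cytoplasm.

METTL3 imaging goes wrong in cultured cells when the primary antibody is Abcam ab195352, which stains nuclei but gives little or no signal from the cytoplasmic pool. Such experiments need Proteintech 15073-1-AP at 1:100. Here the primary is anti-Myc, which does stain tagged METTL3 in the cytoplasm, so the ordinary procedure applies.

1. **Prepare treated and vehicle coverslips for each time.** The pairing separates drug effects from changes in expression after transfection.
2. **Include untransfected cells.** They set the anti-Myc background.
3. **Stain everything together and image with fixed, unsaturated settings.** Intensities will then be comparable across the series.
4. **Outline nuclei using DAPI, subtract background, and divide mean cytoplasmic intensity by mean nuclear intensity for each cell.** A ratio reduces the influence of differences in overall brightness.
5. **Plot the ratio against time across independent experiments.** The first consistent rise over vehicle marks the earliest detectable shift.

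Run the time course with anti-Myc as planned.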